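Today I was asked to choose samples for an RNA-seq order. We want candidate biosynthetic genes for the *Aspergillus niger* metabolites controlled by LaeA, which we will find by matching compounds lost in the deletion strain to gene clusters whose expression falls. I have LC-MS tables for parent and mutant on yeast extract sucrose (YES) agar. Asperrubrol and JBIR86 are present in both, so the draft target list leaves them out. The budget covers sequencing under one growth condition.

The gene search can work only where the mutant actually loses the compounds. YES bypasses the LaeA requirement for asperrubrol, JBIR86 and atromentin, while Czapek yeast autolysate (CYA) agar exposes it. If I accept this table, I will discard good targets and then pay to sequence cultures in which their pathways still run in both strains. I need to rebuild the list first.

1. I will make CYA containing, per liter, 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g each of KCl and MgSO₄·7H₂O, 10 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar. I expect only slightly fewer compounds than on YES.
2. I will keep replicate plates of the parent, the deletion and a complemented strain at 25 °C without light for seven days, freezing mycelium from matched plates for RNA.
3. Three plugs from each plate will go into ethyl acetate, dichloromethane and methanol. I will dry the extracts and take them up in methanol for LC-MS.
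4. My targets will be compounds that fall in the deletion and return with complementation. Gains, such as aspernigrin A, will get their own list. Anything absent throughout will be marked untested.
5. I will measure pH, because poor acidification in the mutant could alter both metabolites and transcripts. If it differs, I will repeat the comparison at controlled pH.
6. Once the chemistry confirms the losses, I will submit the CYA samples and look for clusters with reduced expression.

The medium effect has been established in only one lineage at one harvest time, so comparing my new table with the YES table is a necessary check. Transcripts may also peak before their products do, so I will freeze some earlier samples. The final list will be labeled as candidates for LaeA-dependent production on CYA.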